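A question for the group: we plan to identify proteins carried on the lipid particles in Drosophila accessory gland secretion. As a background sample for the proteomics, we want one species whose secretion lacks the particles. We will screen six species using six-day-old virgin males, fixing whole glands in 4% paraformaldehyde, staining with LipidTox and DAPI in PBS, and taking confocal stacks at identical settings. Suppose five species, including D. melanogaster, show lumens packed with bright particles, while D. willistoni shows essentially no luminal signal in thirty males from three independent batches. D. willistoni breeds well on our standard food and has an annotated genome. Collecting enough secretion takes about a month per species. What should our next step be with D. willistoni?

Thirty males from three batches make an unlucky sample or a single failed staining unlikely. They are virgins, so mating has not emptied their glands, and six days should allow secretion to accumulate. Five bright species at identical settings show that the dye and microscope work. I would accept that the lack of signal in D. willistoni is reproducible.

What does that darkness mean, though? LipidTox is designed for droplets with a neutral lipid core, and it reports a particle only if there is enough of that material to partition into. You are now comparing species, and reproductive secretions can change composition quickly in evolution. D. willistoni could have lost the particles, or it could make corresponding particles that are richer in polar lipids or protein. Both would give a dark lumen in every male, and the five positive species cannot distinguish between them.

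There is also a third possibility, which is that ordinary lipid particles are present and the dye never meets them. You applied it outside a closed organ. If secretions can differ between species, so can the tissue enclosing them, and even a small lipophilic dye is not guaranteed passage. More intact glands would simply reproduce any such obstacle. Whether one exists in D. willistoni cannot be worked out from your stacks, but it is easy to bypass.

The stakes justify doing so, because hidden particles in your background would lead you to subtract the very proteins you want after a month of collection. Transmitted light alone would not identify any globules as lipid, so the exposed material needs staining.

Treat D. willistoni as unresolved, cut open a few glands and stain the contents directly with LipidTox. View the same fields by differential interference contrast to catch structures that remain unstained, and prepare D. melanogaster identically as a handling control. If particles light up, choose another background species, and begin collecting only if the secretion is dark and free of comparable structures. I am confident this day of work is the right next step, whichever way it falls.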